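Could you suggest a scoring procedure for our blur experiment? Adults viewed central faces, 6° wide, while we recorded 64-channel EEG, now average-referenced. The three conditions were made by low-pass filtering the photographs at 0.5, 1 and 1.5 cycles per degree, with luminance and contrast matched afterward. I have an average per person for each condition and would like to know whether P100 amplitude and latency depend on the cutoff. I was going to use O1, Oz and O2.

Your three electrodes are a sensible choice. They become risky with filtered faces when a condition consists of small, central high-pass images. Fine detail evokes an early occipital negativity, which is the likely reason that such images can produce a negative deflection at O1, Oz and O2 when the P100 is due. That calls for measuring all conditions at PO7 and PO8, although labs' findings on the reversal are mixed. Your highest cutoff is 1.5 cycles per degree, and all your filters are low-pass. The fine detail has been removed from every image, so you can score the data conventionally.

1. Plot the three grand averages at your electrodes, with scalp maps near 100 ms. This ordinary check lets you see for yourself that each has a positive peak.

2. Average O1, Oz and O2 into one waveform per person and condition. With the same polarity at each site, pooling reduces noise without canceling the response.

3. Set a single search window, beginning with 60 to 140 ms. Blur may shift the peak, so lengthen the window if any condition lacks a margin on either side.

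4. Take the highest local maximum within that window, and save its voltage and time.

5. Look over the selections. Each should come before the N170, the trough at P7 and P8 between 130 and 200 ms. Mark any waveform without a clear peak. If many selections sit near a boundary, widen the window for all three conditions and score again.

6. Run one repeated-measures ANOVA on amplitude and another on latency, with cutoff as the within-participant factor. Correct for nonsphericity if necessary, and use two-sided follow-up tests adjusted for multiple comparisons.

You can then report the outcome as the effect of blur on the occipital P100.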